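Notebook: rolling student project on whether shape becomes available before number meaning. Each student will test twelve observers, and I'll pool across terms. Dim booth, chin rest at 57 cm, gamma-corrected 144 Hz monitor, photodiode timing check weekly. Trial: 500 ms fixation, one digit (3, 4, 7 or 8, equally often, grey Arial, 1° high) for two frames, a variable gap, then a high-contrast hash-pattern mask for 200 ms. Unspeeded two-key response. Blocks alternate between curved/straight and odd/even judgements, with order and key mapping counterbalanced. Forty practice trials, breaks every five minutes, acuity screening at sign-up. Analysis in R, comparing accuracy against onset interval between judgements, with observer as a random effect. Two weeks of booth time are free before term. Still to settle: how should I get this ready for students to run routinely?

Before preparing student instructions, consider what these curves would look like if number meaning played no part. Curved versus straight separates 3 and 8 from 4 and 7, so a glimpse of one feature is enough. Could an observer score well without even that glimpse? The hash is made of straight strokes, so it may hide 4 and 7 better than 3 and 8. Answering "straight" whenever nothing is seen would then beat chance. Parity gets no such help, because 4 is even and 7 is odd. Shape would appear to come first purely through guessing.

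I would spend the fortnight matching how detectable the digits are. Run about five observers on a present/absent task with the intended mask and half the trials blank. Interleave all four digits at five intervals spanning chance to ceiling, with about 40 trials per digit per interval. Calculate d′ for each observer, digit and interval from the shared blanks, and compare digits at the middle intervals, where differences can show. Adjust each digit's contrast and retest until detection is similar. Then freeze those settings for both judgements, and keep a detection block in every student's sessions. Any remaining gap can be reported as a difference in the viewing time the judgements need, though they may still rely on different visual features.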